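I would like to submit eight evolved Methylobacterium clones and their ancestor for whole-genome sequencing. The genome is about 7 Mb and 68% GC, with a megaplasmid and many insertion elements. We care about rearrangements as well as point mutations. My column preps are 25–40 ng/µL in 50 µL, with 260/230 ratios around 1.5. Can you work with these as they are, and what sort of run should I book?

Your preps will probably do for Illumina after a cleanup, but I'd make fresh ones and book long reads plus short reads for all nine strains. Short reads find point mutations and many new insertion sites, but often can't resolve rearrangements between repeated insertion elements.

You have 1.25 to 2 µg each if those are Qubit readings, and possibly much less if they are from a NanoDrop. A 260/230 of 1.5 suggests salt or polysaccharide carryover, and column DNA is often somewhat sheared. For long reads, use a gentle high molecular weight extraction with RNase, aiming for 2 to 3 µg, fragments mostly above 20 kb, 260/280 near 1.8 and 260/230 of at least 2.0. If regrowing is difficult, bead-clean the existing preps and check their size, since 10 kb reads span individual insertion elements.

Book one barcoded Nanopore run at 50 to 100-fold coverage, about 3 to 6 Gb in total, which normally fits one MinION flow cell. Add paired 150 bp Illumina reads at similar depth, preferably PCR-free to limit GC bias. PacBio HiFi at 30 to 50-fold is a good alternative that covers both needs.

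Assemble the ancestor as your reference, call mutations with breseq, and compare assemblies for rearrangements. Check read depth too, since megaplasmid deletions and amplifications show up clearly there.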